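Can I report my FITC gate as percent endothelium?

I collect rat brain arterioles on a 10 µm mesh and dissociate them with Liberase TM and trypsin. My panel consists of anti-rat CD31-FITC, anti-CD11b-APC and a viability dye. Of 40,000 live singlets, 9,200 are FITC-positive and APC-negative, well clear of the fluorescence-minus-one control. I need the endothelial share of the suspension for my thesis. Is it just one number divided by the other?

Yes. The calculation is 100 × 9,200 / 40,000, so report 23% endothelial cells among live singlets.

There is a way to misread a green population in this preparation, but it arises when the FITC is attached to Griffonia simplicifolia lectin. People borrow that reagent from mouse brain work as an endothelial stain. In rat brain arterioles treated with Liberase TM and trypsin, it can instead pick out smooth muscle, often a little over half the cells, and leave the endothelium dark. Not every lab sees this, so anyone using the lectin should check it against CD31 in the same tube.

Your FITC is on an antibody to CD31, which is the appropriate marker for this count. You have also excluded myeloid cells in a separate channel, removed dead cells and doublets, and set the boundary with a suitable control. You need no additional stain.

Describe the population as CD31-positive and CD11b-negative, show the gating sequence, and state that the percentage refers to cells recovered after dissociation.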